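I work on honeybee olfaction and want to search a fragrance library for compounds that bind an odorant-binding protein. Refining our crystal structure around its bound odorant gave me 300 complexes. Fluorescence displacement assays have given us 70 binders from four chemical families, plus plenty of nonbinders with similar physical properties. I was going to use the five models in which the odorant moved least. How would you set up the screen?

I would choose the models differently. Your library sees only the vacated cavity. An odorant that turned around or lost its usual hydrogen bond may have left room for other families, whereas one that stayed put may have tightened the site around itself.

First, set aside some binders from each family. Rank the complexes by equally weighted, normalized docking and protein-quality scores, and retain roughly 25 regardless of pose. Build interaction fingerprints recording each residue's hydrophobic, aromatic, ionic and hydrogen-bond contacts. Cluster them hierarchically by Jaccard distance, adjusting from 0.6 until you have a handful of groups. Most importantly, advance the top member of every group, however strange or solitary.

Dock the remaining binders and the nonbinders into these and the crystal. At the top 1%, 5% and 10%, divide the fraction of each family recovered by the fraction of the library selected. Use whichever structures cover the families you want, even if that means the crystal alone.

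The evidence comes from a few GPCRs and may not transfer to your protein, so check the choice on the binders you set aside.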